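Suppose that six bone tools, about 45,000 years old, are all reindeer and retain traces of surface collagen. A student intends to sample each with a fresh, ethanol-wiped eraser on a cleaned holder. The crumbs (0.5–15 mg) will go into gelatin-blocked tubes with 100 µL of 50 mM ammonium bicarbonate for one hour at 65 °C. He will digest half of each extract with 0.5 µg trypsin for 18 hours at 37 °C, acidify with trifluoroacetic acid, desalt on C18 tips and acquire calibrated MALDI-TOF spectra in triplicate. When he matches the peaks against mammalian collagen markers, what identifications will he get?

Let's ask what our extracts contain that the reference collagens don't. The eraser and holder are clean, but the tubes are blocked with gelatin, which is denatured collagen, usually from cattle or pigs. An hour at 65 °C will release it from the walls, and trypsin, C18 and MALDI will treat it just like bone collagen.

Is there enough to matter? Even a thin coating holds roughly hundreds of nanograms per square centimetre, and residual blocking solution could add micrograms. Our crumbs are mostly eraser, carrying traces of degraded collagen, so the gelatin will probably rival or swamp the sample. Using identical tubes cancels nothing, because we match each spectrum against reference masses.

We might also worry about age, since deamidation adds about one dalton per site. That shift is recognisable, though, and wouldn't create another animal's whole marker set.

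So we should expect all six tools to read as the gelatin's source, most likely cattle or pig, or as an ambiguous mixture, with reindeer peaks perhaps visible in the richest samples. Before he samples, we should switch to unblocked low-binding polypropylene tubes and carry tube and eraser blanks through the procedure. Buffer alone in a blocked tube would reveal the contaminating fingerprint.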